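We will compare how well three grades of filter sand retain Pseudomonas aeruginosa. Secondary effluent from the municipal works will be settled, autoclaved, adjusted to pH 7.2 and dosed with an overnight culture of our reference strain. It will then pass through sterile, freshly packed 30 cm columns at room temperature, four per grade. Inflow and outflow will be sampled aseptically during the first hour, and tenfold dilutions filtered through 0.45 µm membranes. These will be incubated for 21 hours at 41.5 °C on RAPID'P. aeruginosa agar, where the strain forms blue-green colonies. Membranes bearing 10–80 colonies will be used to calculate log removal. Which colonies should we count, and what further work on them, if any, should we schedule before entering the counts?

What can actually reach these membranes? The effluent is autoclaved, the columns are sterile, sampling is aseptic, and one known strain goes in. An overnight culture holds around a billion cells per millilitre, so even a thousandfold dilution gives an inflow near a million. If the sand removed three logs, about a thousand per millilitre would still emerge, against perhaps an occasional stray cell from handling.

The sewage origin makes me think of lookalikes, since other pseudomonads and native P. aeruginosa would complicate counts from untreated effluent. But those cells die within seconds at autoclave temperature. Any survivor would probably be a spore former, which would then have to grow on selective agar at 41.5 °C and produce the right colour. I can't see that contributing measurably.

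Could growth in the columns hide retention? At room temperature, I'd expect a lag followed by doubling times of an hour or more. Sampling ends within the first hour, and the inflow cells are ageing alongside those in the sand, so any bias should be small. Injury during passage could exaggerate removal on selective agar, but brief contact with sand at neutral pH is mild, and identifying the colonies that grew would reveal nothing about those that didn't.

That leaves counting error. Ten colonies carry about 30 percent sampling uncertainty, and eighty carry about 11 percent. One impostor among forty would shift the result by only 0.01 log, well below that noise and the likely differences between replicate columns. Subculturing, oxidase tests or PCR would therefore add work to correct an error too small to affect the comparison.

I would count all the blue-green colonies at 21 hours on membranes bearing 10–80, using the same colour criterion for inflow and outflow, and enter them directly as P. aeruginosa, corrected for dilution and volume. I would schedule no further work on the colonies. With a single known strain in an otherwise sterile system, I'm very confident that this is enough.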